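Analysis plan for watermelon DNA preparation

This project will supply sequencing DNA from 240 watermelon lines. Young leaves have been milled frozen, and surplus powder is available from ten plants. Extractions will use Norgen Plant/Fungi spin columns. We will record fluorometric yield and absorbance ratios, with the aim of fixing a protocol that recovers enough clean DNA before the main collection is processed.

The kit's lysis detergent is CTAB, and with young eudicot crop leaves its standard heating can lower recovery, possibly by extracting substances that impede column binding. Our default will therefore be ten minutes at about 25°C, from which we anticipate roughly 50% more DNA.

Because supporting evidence is limited, equal masses of each surplus powder will first receive ten minutes at either 25°C or 65°C. We will estimate the gain as exp(mean(ln(unheated yield / heated yield))) and retain our default if it exceeds one without worsening A260/A230.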